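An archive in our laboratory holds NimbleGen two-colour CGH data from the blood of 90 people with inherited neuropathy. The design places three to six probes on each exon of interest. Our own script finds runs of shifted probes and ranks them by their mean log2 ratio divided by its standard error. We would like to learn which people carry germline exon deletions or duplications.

Each ratio is the sum of a copy number signal, random scatter and a slowly varying hybridization bias. A single-copy change contributes −1 or +0.58, often over very few probes. Bias contributes much less per probe, but can extend over dozens.

The script's score is |mean| × √n / noise. Thus 64 probes drifting by 0.32 score more than twice as high as four duplicated probes at 0.58, and a stricter threshold removes the duplication first. Probe amplitude must make the distinction instead.

Set the threshold low enough to recover small known variants, keeping runs of at least two probes with |mean| above 0.3. Require a third of each run, and two probes in a run of three, to attain +0.5 for gains or −0.8 for losses. Have two people view all target regions, called or not, and verify findings independently.

These values have limited support and come from Agilent arrays. Check them against your confirmed and refuted calls, relaxing them if real shifts are smaller. They do not suit mosaic or tumour DNA.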